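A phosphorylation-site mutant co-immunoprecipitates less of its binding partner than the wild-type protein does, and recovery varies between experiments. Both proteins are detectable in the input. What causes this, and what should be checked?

The mutation may weaken binding, but variable recovery means you should exclude technical causes first.

1. Expression or capture may be unequal. Detectable inputs can still differ severalfold, so quantify unsaturated blots and normalise partner to immunoprecipitated bait. Use a tag if the antibody recognises the mutated region.

2. Phosphorylation may vary between preparations, especially if wild-type recovery fluctuates most. Match cell density and cell cycle stage, and lyse cold with fresh inhibitors, such as 10 mM sodium fluoride, 50 mM beta-glycerophosphate and 1 mM orthovanadate.

3. The complex may dissociate during washing. Try 100 to 150 mM salt, 0.1% NP-40 and three brief, timed washes.

4. The substitution may alter folding, localisation or a direct contact. Check solubility, localisation and binding to another partner.

Run three biological replicates with wild type and mutant side by side, including an IgG or untagged control, and compare ratios within each experiment.

The most informative additional test is lambda phosphatase treatment of the wild-type complex, with and without inhibitors, followed by washing. Partner release supports phosphorylation-dependent binding, whereas retention suggests an effect of the substitution, provided the site was actually dephosphorylated.

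If recovery stays erratic, crosslink with DSP before lysis or compare phosphorylated and unphosphorylated peptides in a pull-down. A phosphomimetic that fails to rescue is inconclusive, since many binding domains require a real phosphate.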